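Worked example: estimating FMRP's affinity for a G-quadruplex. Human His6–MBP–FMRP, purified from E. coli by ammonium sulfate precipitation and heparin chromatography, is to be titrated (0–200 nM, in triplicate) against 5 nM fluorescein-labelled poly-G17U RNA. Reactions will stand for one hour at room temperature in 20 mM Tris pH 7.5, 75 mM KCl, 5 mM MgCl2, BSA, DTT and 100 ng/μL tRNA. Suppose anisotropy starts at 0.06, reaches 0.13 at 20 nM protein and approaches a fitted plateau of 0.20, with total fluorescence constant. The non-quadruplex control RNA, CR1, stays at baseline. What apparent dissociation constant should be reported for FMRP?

Report an apparent dissociation constant of about 18 nM.

Because total fluorescence is constant, the fraction of RNA bound follows directly from anisotropy. At 20 nM protein it is (0.13 − 0.06)/(0.20 − 0.06) = 0.50. Half of the 5 nM RNA is then bound, which uses 2.5 nM protein, assuming one-to-one binding. The dissociation constant equals the free protein concentration at half-saturation, so it is 20 − 2.5 = 17.5 nM. Fitting the full triplicate titration to the quadratic binding equation makes the same correction and supplies the uncertainty.

Could the large His6–MBP tag be doing the binding? It would have to hold poly-G17U with nanomolar affinity while ignoring CR1, in the presence of roughly 4 μM tRNA, an approximately 800-fold molar excess over the probe. MBP is a somewhat acidic sugar-binding protein, and the histidine tag is largely uncharged at pH 7.5, so neither is a plausible source of such tight, selective binding. FMRP, in contrast, has an RGG box that recognises G-quadruplexes. The tag's mass may increase the anisotropy of the complex, but that cancels when the signal is normalised to the plateau.

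The binding can be assigned to FMRP, with **an apparent Kd of about 18 nM** for poly-G17U under these buffer and competitor conditions.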